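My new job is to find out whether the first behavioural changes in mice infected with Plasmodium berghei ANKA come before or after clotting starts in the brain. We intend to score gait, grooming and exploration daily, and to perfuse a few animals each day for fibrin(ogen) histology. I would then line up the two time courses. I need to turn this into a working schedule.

Above all, I should date the clotting by watching vessels in living animals. In IL-10 knockouts infected with P. chabaudi, short-lived coagula flow through the cortex on day 3, when perfused histology settles nothing. That hasn't been established for ANKA, but if it holds, our slides could make behaviour seem to change first when it doesn't.

First, I'll assign infected and uninfected mice to imaging days, starting on day 1. I'll score behaviour before anaesthesia and use separate animals each day, so surgery cannot affect the scores.

Second, each mouse gets 100 µL of Alexa 488 fibrinogen (1.5 mg/mL) intravenously at 48 hours and again at 24 hours before imaging. For the earliest group, labelling therefore starts before infection. I'll mark plasma with 2% Evans blue, at 4 mL/kg intraperitoneally, and withhold heparin to be safe.

Third, I'll anaesthetise the mouse, thin its skull, and acquire two-photon stacks at 4–6 locations along with 15–45 minutes of time series. The time series matter most, since they give a rare event time to cross the field. Stacks cover just 50–200 µm of depth, so my claim will concern superficial cortex.

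Fourth, I'll code the files and count bright aggregates against the dim flowing label, keeping moving and fixed ones separate. I'll also look for stopped flow, because some blockages stay dark. I'll call the signal fibrin(ogen), as the label marks both forms.

Fifth, I'll keep perfused histology for established thrombi. Switching to immersion fixation would be a gamble, since it has not been shown to catch mobile coagula, and a blank slide would still send me back to the microscope.

Finally, I'll find the first day on which recordings from infected mice show more coagula than controls. That is the date I'll set beside the first behavioural change.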